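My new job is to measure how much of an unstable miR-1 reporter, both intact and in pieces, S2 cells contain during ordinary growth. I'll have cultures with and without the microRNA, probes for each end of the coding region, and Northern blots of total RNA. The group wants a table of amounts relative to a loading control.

Fragments make me think of a brief transcription shutoff before emetine, which brings out otherwise faint ribosome-bound pieces on S2 gradient blots. But my table is about ordinary growth. Those are steady-state amounts, and stopping transcription would change them.

I'll quantify the bands within the imager's linear range and divide each by its lane's loading control. Anything too weak to measure goes down as below the quantification limit. I'll extract RNA straight from untreated cells, with neither drug.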